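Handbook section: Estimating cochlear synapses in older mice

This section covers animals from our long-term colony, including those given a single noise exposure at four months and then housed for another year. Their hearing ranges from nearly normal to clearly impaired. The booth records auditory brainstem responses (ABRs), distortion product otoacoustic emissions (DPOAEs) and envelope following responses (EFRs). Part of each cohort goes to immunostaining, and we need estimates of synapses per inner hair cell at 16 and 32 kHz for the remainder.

Most people first reach for ABR wave 1 at 80 dB SPL, reasoning that loud tones minimize the influence of outer hair cells. For the broad loss in this colony, 60 dB SPL predicts counts better despite the uneven thresholds. The reason is unsettled, although loud tones do recruit distant cochlear regions.

1. Record wave 1 at 60 dB SPL. This choice matters most, removing about half a synapse of error and leaving about two.
2. Inspect the worst ears. Add averages before raising the level, since averaging lowers noise without giving up the better stimulus.
3. When time permits, collect 70 and 80 too, and model each separately. Collapsing them into a growth slope does not improve prediction.
4. In the stained ears, fit synapses = b0 + b1 × amplitude + b2 × DPOAE, matching frequencies. Use DPOAE threshold or its level at L2 = 40 dB SPL. The term is optional for wave 1, but retain it for EFRs, which benefit more.
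5. If you want an EFR, present 1000 Hz rectangular modulation at 70 dB SPL, with full depth and a 25% duty cycle. Sum the amplitudes at 1, 2, 3, 4 and 5 kHz and take 20 log10, without normalizing to the noise floor. Expect a near tie with the 60 dB ABR and little gain from combining them. Comparing only against 80 flatters the EFR.
6. Compare root-mean-square errors by repeated ten-fold cross-validation. Group by animal and select levels inside training folds to prevent leakage. Accept only models that beat intercept-only and DPOAE-only baselines.
7. Examine residuals by threshold, frequency and exposure history, because a good average can hide a biased subgroup.

Treat 60 as a starting point, since its support is limited to one strain and two frequencies. The calibration overestimates counts in fresh, focal noise lesions. Good prediction also does not prove specificity, because hair cells and synapses decline together.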